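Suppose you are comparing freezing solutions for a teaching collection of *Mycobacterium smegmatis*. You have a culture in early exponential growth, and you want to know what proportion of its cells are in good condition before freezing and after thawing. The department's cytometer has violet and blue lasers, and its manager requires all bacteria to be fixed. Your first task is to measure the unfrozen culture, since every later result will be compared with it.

Draw your live gate around healthy cells that have received both dyes, and expect it to hold at least nine cells in ten. Many of you would settle for two-thirds, reasoning that wax keeps dye out and fixative makes cells leak. But in growing *M. tuberculosis*, neither causes much loss, and 90–95% calcein-only with up to 5% Sytox-only is normal. That benchmark comes from a single strain in one laboratory, so you will have to check it in your species.

Begin by dissolving a fresh vial of calcein violet-AM in 25 µl of DMSO. Put 0.5 µl into 100 µl of dilute culture and add Sytox green to 0.2 µM. Leave it in the dark for an hour at 37°C. Centrifuge for two minutes at about 2,900 × g, then give the cells 30 minutes in buffered 4% formaldehyde. You need no extra wash. Excite calcein at 405 nm and collect through 450/50, and use 488 nm with 530/40 for Sytox.

Now comes the part that decides your answer. Put more than 95% of your unstained cells in a double-negative gate, and take your calcein cutoff from them. Then open the unfrozen, dual-stained sample and carry the Sytox boundary around its whole live cluster. Why? Living cells can be slightly green, and a boundary borrowed from unstained cells would call them damaged.

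Next, enclose dual-stained, heat-killed cells as dead, and call the remaining doubly bright region double-positive. Look for spillover in single stains. Prepare mixtures with 0, 25, 50, 75 and 100% killed cells and make sure you recover those proportions.

If you still see only two-thirds live, ask how old the culture really is, because ageing cells become double-positive and this species grows quickly. Finally, plate your thawed samples too. A cell can fluoresce and still fail to form a colony.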